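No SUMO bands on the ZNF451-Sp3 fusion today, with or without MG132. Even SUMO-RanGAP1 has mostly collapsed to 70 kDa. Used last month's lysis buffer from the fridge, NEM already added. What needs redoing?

Redo the lysis buffer and make new lysates. NEM hydrolyses in water, so after a month it has very likely stopped protecting against SUMO proteases. SUMO-RanGAP1 is unusually resistant to them, so its collapse means today's blot tells you nothing about the fusion or MG132. Adding NEM to those lysates will not restore the conjugates.

1. Set up fresh cells with the fusion, with and without MG132. Unlysed frozen pellets will also do.

2. Make 0.5 M NEM in ethanol on the day, about 63 mg/ml, weighing it in the hood. Add it to 20 mM just before lysis, along with fresh protease inhibitors. Keep the buffer around pH 7 to 7.5, since NEM decays faster at higher pH.

3. Wash the cells in cold PBS with 10 mM NEM, lyse on ice, and get them into sample buffer promptly.

4. Lyse a parallel well directly in hot 2% SDS sample buffer, heat at 95 °C for five minutes and sonicate. This gives you a reference that does not depend on NEM.

Check RanGAP1 first, which should show a strong band near 90 kDa. If that returns only in hot SDS, replace the NEM powder or stay with denaturing lysis. If it returns in both but the fusion remains unmodified, confirm full-length expression and look at the very top of the gel, where heavily SUMOylated protein can collect.

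On the rerun, the MG132 lane may be the weaker one, since proteasome inhibition can lower modification driven by a fused ZNF451 module, probably by draining free SUMO2/3. This may not hold for every fusion or cell line, so compare your two lanes and keep MG132 only if it improves the signal.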